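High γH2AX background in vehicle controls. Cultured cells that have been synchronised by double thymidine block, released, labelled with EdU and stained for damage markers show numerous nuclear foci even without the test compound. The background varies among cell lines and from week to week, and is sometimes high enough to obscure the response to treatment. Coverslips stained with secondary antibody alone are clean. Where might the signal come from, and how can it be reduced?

The likeliest source is the double thymidine block. It stalls replication forks by unbalancing nucleotide pools, producing γH2AX that can persist for hours after release. Sensitivity differs between lines, and small changes in timing or washout add weekly variation.

EdU comes next, particularly with long labelling or a chase, so limit it to 5 to 10 µM for the last 15 to 20 minutes. Normal S phase also produces small foci, especially in cancer lines, which makes it important to compare cells at the same stage.

To separate these, stain asynchronous and blocked cells, each with and without EdU, at identical imaging settings. Co-staining for 53BP1 helps, as large shared foci suggest breaks. If all four conditions are high, test for mycoplasma, thaw earlier cells, keep DMSO at or below 0.1% and titrate the primary antibody, which the secondary-only control does not test.

The best fix is usually to drop synchronisation and assign cell-cycle stage from EdU and integrated DAPI intensity. Where synchrony is essential, try palbociclib at 150 to 500 nM for about 24 hours in Rb-proficient lines, or mitotic shake-off in others. If thymidine must stay, limit blocks to 16 hours at 2 mM, wash three times with warm medium and release into 24 µM deoxycytidine.

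Measure total γH2AX intensity per nuclear area too, because crowded foci merge and get undercounted.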